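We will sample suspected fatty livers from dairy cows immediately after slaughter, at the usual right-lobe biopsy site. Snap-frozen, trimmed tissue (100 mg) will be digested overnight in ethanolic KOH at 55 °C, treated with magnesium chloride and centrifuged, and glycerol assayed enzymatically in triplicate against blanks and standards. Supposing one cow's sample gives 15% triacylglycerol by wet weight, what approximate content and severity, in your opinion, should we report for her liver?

The method suits the question. Ethanolic KOH hydrolyses triacylglycerol, releasing one glycerol per molecule, and magnesium chloride precipitates the fatty acid soaps before the enzymatic assay. Prompt freezing limits post-mortem change, while trimming keeps capsule and large vessels out of the weighed tissue. A result of 15% means about 15 mg of triacylglycerol in your sample, or roughly 17 μmol of glycerol, which is easily measured once diluted into the range of the standards.

The step to think about is going from 100 mg of the right lobe to an organ weighing many kilograms, since triplicate assays say nothing about variation between sites. Could the rest of the liver be different enough to change the report? Fatty liver in dairy cows develops when fatty acids mobilised from adipose tissue arrive in the blood supplying the whole organ, so accumulation is generally diffuse. The strongest gradients lie within lobules, which are roughly a millimetre or two across, and a piece of this size averages over many of them. Lobes can differ modestly, but sharply focal fatty patches are uncommon at the biopsy site and would usually be visible on the exposed liver.

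On the commonly used wet-weight scale, below 1% is normal, 1–5% is mild, 5–10% is moderate and above 10% is severe. For this cow to belong in a lower category, the sampled site would have to contain at least one and a half times the liver's average concentration. That is well beyond what I would expect in a diffusely fatty liver. Even a rough allowance of two percentage points either way leaves her comfortably in the same class, so the usual site is adequate.

Report her liver as containing approximately 15% triacylglycerol by wet weight (150 mg/g), which is severe fatty liver.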